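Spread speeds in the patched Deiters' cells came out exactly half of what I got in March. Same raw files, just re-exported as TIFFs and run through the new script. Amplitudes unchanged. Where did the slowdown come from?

It almost certainly came from the time or distance calibration, because TIFF export often loses metadata and an exact factor of two with unchanged amplitudes points to scaling. Open one raw file in the acquisition software and compare its frame interval, pixel size, frame count and dimensions with what the script actually uses.

1. The frame interval may be twice the true value, for example through a hard-coded 10 Hz for a 20 Hz recording. Read it from the raw timestamps.

2. The pixel size may be half the true value, because the script assumes another zoom or objective, or the export was binned 2 × 2. Use the value for the exported image.

3. The stack may have twice as many frames, because two interleaved channels are being read as successive time points or frames were duplicated. Split the channels or export again.

If all of those match, run one cell through both scripts and compare the distances and arrival times. Look especially for radius versus full width, since a spreading signal's full width grows at twice the speed of its front. In that case March could be the wrong set, so measure one wave by hand on a kymograph before correcting either. Exporting as OME-TIFF will help preserve the calibration in future.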